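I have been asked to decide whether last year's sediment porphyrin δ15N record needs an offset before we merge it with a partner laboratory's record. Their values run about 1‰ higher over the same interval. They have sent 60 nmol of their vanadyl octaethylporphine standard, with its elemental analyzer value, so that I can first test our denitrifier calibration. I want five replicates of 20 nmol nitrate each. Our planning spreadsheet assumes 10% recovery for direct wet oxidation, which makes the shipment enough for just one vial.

Any decision about an offset depends on converting the standard completely. Partial oxidation can fractionate nitrogen, and I could mistake that for a calibration error. I should not accept the spreadsheet's recovery without knowing how much base lay behind it. Persulfate at 0.05 M consumes roughly 0.1 M hydroxide as it decomposes. With a generous excess, this dried porphyrin converts almost entirely, even without ultraviolet treatment. Alkalinity is the likely explanation, though it is unproven.

1. I will make 100 mL of reagent containing 2.0 g of NaOH (0.5 M) and 1.35 g of recrystallized potassium persulfate (0.05 M).

2. With four nitrogens per molecule, each replicate needs 20/4 = 5 nmol of pigment. All five will take only 25 nmol. The spreadsheet's single 50 nmol aliquot would have produced ten times the nitrate I need.

3. I will dry the portions and matching solvent blanks thoroughly in combusted vials, add 1 mL of reagent, seal them, and autoclave for 55 minutes at 120°C.

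4. I will measure nitrate by chemiluminescence and divide the blank-subtracted amount by 20 nmol. A low yield sends me back to the hydroxide concentration first.

5. After isotope analysis, I will calculate pigment δ15N as (total N × measured δ − blank N × blank δ)/(total N − blank N).

Agreement with the elemental analyzer within about 0.4‰ would give me no grounds for a 1‰ calibration shift. A reproducible discrepancy at full yield would send me to last year's reference runs to see whether it was present then.

This will not show that either laboratory fully converted its sediment extracts, since the evidence for omitting light covers only pure standards. Any extracts I rerun will get six hours of ultraviolet exposure in dichloromethane unless paired splits show matching yields and δ15N without it.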